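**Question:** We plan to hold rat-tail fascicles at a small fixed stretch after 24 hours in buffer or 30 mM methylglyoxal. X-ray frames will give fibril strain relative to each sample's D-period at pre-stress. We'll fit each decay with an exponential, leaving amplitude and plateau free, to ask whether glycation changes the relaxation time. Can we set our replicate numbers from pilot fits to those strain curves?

**Best answer:** Your curves are referred to a starting value that treatment can change, which often manufactures an effect. Some inhibitors of the kinase AKT, for instance, lower its total amount and so inflate the phosphorylated-to-total ratio. Likewise, methylglyoxal can reduce the starting period, D₀, by 1–2 nm, so that a given final period counts as a much larger strain.

For that to mislead you, though, your outcome must depend on the height of the curve. Yours is a time constant. Within one sample, (D − D₀)/D₀ just subtracts a fixed number and divides by a fixed number. The free plateau and amplitude absorb both operations, leaving the fitted time identical whatever D₀ is.

Go ahead with the strain curves. Since these fibrils relax in two stages, fit a fast and a slow time per fascicle, each with a free amplitude, and use each group's spread of those times in your usual power calculation.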